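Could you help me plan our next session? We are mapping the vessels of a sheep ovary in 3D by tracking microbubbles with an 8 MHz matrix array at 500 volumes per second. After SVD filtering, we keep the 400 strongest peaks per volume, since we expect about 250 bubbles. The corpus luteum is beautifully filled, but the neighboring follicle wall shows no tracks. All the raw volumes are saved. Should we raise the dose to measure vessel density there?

Before changing the dose, rerun those volumes with the 400-peak limit removed and everything else unchanged. Clutter and noise peaks also take up places, so even a limit above your bubble count can erase the dim wall.

Compare the wall with the avascular follicular fluid. If connected vessels emerge above that background, processing had hidden them. Evidence for this effect is limited, so let the rerun decide. Do not measure density from it, because it also admits false localizations.

For measurement, clean the data first. Register the volumes and cut the SVD at the first inflection of the singular value curve. Add a temporal high-pass filter only if tissue persists, remembering that 50 Hz suppresses axial flow below about 5 mm/s on your probe. Subtract the standard deviation of intensity in the fluid from every voxel, provided its noise is representative. Separate the flow directions, localize without a limit that volumes routinely reach, and keep persistent tracks, starting at 10 consecutive volumes. Quantify once the fluid is nearly empty and the wall is distinct.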